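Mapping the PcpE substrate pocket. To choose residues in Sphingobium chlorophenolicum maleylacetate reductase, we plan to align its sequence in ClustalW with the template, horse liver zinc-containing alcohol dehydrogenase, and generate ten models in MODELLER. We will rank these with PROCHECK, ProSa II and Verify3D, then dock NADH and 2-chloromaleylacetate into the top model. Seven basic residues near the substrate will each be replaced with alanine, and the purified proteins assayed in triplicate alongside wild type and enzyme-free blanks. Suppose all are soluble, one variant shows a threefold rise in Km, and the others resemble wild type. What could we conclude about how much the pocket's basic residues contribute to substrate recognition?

Let's start with what the mutants have to represent. To say anything about the pocket's basic residues as a group, we need our seven to be in the pocket, and our only evidence for that is the model. MODELLER inherits the template's fold, so we should ask whether the template has the right one.

Distant templates often work when they are true homologues. But maleylacetate reductases belong to the iron-containing alcohol dehydrogenase superfamily, with an N-terminal nucleotide-binding domain and a largely helical C-terminal domain. Horse liver alcohol dehydrogenase belongs to the zinc-containing medium-chain family, with a beta-rich catalytic domain and a different domain arrangement. They share a name and a nicotinamide cofactor, but their substrate pockets are built from unrelated structures. So we would be modelling the wrong fold, an error much larger than a few misplaced side chains.

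Would our checks save us? ClustalW will return an alignment regardless, and PROCHECK can approve good stereochemistry in a wrong structure. ProSa II and Verify3D may well give poor scores, but if we only use them for ranking, we just choose the best of ten wrong models. Docking will then find a pose in an artificial pocket.

Our seven residues would therefore be close to an arbitrary sample of basic residues, many of them probably on the surface. Six soluble, normal variants are just what we would expect from that. The threefold Km rise could reflect a lucky hit, an indirect structural effect or a change in catalytic steps, since Km isn't simply binding affinity.

We could conclude only that one substitution modestly affects Km and six have little effect. We couldn't conclude that the pocket's basic residues contribute little, because we probably haven't tested most of them. We should rebuild from a maleylacetate reductase structure or an iron-containing family homologue, cross-check with an independent structure prediction, and choose conserved histidines, lysines and arginines lining that cleft before making mutants.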